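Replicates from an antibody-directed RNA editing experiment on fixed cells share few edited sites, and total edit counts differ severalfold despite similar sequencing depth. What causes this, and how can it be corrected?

Most likely, specific editing is weak or variable, so many calls are background or barely clear the threshold. Some disagreement is normal, because the tethered enzyme edits different nearby cytosines on different molecules, but severalfold differences in totals suggest a technical cause too.

Start with the existing data. Downsample to equal numbers of unique, mapped reads, keep positions with at least 20 reads in every replicate, and compare edited fractions in windows of 50 to 100 bases. Then work through these causes, likeliest first.

1. The reaction varied. If the same targets appear at different strengths and the weak replicate's sites largely fall within the strong one's, suspect enzyme activity, cell number or permeabilisation. Process samples together with matched cell counts, identical fixation, one master mix and a fresh enzyme aliquot tested on control RNA. With purified rat APOBEC1, leftover PBS or a cool incubation can also suppress editing, so rinse twice in cold reaction buffer with about 20 mM NaCl, then hold at 37°C. Not every fusion may be this sensitive, so check yours with a salt series on the control RNA.
2. Free enzyme added background. Here the extra edits are scattered over abundant transcripts and resemble the IgG or enzyme-only control. Titrate antibody and enzyme down, bind in cold PBS, and wash more thoroughly before warming.
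3. Library complexity differed. High duplication, short inserts or excess rRNA mean that equal depth represents unequal numbers of useful molecules. Use more cells, RNase inhibitor, lighter fixation, fewer PCR cycles and UMIs. Deeper sequencing won't rescue such libraries.
4. The calls include artefacts. With APOBEC1, C-to-U changes should clearly exceed other mismatches and favour a preceding A or U. If they don't, trim read ends, raise quality filters, and mask SNPs and sites found without enzyme.

If the windows agree, keep the data and report clusters enriched over control in at least two of three replicates, allowing for each sample's overall editing rate. Otherwise, run a small titration and read a few known targets by amplicon sequencing before making more libraries. If those never exceed IgG, check the staining and change antibody, or move to eCLIP or ARTR-seq.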